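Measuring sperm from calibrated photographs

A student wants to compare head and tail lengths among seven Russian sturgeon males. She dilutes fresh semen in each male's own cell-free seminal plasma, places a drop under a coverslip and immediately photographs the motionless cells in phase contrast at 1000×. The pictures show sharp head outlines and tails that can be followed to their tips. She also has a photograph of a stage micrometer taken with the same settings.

Before measuring a cell, consider whether its preparation could have changed its size. Russian sturgeon sperm heads swell in Diff-Quik, even after fixation, and in plain eosin. Cutting the exposure leaves too little contrast, which is why Spermac is preferred when heads and tails must be measured on bright-field smears.

These cells, however, lie in their own seminal plasma and have met no dye. Their contrast comes from the optics. Swelling caused by staining cannot have occurred, and the student can measure her existing photographs in the ordinary way.

1. Calibrate the images. Divide a known distance on the micrometer by its length in pixels to obtain micrometres per pixel.
2. Select about 30 cells per male by a fixed rule, such as taking every complete, isolated, well-focused cell in successive fields. Conceal the males' identities so that expectations cannot influence selection.
3. Define the boundaries once. Including the acrosome in the head and the midpiece in the tail is a convenient convention. Record any cells with a visible acrosomal filament separately.
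4. Measure head length along the long axis, and take maximum width at right angles to it. Treat the phase halo consistently when placing edges.
5. Trace the tail of the same cell with a segmented line. A straight line between its ends would underestimate any curved tail.
6. Multiply each pixel distance by the calibration factor, and remeasure a few cells on another day to assess repeatability.
7. Report the mean, standard deviation and cell count for each male, together with the medium and optics used.

She can then compare the males, judging their differences against the variation within each sample and her own measurement error. No additional slide preparation is needed.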